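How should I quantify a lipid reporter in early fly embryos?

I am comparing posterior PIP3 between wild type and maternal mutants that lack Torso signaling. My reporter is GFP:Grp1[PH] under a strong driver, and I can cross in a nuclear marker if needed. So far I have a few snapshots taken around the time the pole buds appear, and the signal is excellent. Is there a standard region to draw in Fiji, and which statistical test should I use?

Accepted answer: You will need movies, and that nuclear marker should be a histone. A region covering the pole can overstate mutant PIP3, because the overexpressed reporter may linger and expand there without Torso. Off-target lipid binding is suspected but not established.

Snapshots also miss the timing. Expect the mutant deficit at cycle 10 metaphase, and don't count on it even 150 seconds beforehand.

Glue embryos posterior down and acquire 20 µm from the coverslip (60× oil, 1 µm spacing, 30-second intervals). Make 3D masks of each bud and nucleus, then use these definitions:

- Cytoplasm is the eroded bud without the nucleus.
- Membrane is the shell between the dilated and eroded masks, restricted to pixels exceeding 1.05 times mean perinuclear cytoplasm.
- The score is mean raw membrane divided by mean raw cytoplasm.

Average scores by embryo, synchronize on metaphase and plot from 300 seconds before it. Run Mann–Whitney on the metaphase values, counting embryos as replicates.

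This approach has had little validation, so check that gcl mutants read high and that your conclusion survives changing the 1.05 cutoff.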